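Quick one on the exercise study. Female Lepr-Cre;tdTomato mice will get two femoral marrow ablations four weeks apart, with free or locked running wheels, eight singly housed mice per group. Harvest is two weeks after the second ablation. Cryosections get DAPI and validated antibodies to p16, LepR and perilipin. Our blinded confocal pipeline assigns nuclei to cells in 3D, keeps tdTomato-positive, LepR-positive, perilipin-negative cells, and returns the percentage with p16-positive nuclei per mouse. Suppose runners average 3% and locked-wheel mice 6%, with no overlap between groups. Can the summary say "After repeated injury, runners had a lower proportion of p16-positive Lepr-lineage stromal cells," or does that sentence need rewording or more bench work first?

A good way to check a summary sentence is to match each part to what was counted. Start with the cells. The tdTomato label marks cells that once expressed Lepr-Cre and all their descendants, which after injury can include fat cells and bone-forming cells. That alone would be too broad for "stromal", but your pipeline also requires LepR protein and excludes perilipin. This removes adipocytes and should exclude most mature bone cells, leaving a reasonable definition of the population you name.

Next, ask whether the p16 belongs to those cells. Marrow is crowded, and a blood cell's nucleus can sit against a thin stromal process and look like part of it in a flat image. Assigning nuclei in three dimensions addresses that problem. Antibody specificity and observer bias are the other usual worries, and you have covered them through validation and blinding.

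Now consider the comparison. Each mouse supplies one value, so you have eight independent observations per group, and complete separation would be very unlikely by chance. Both groups have the same surgery, single housing and a wheel in the cage, so none of those explains the difference.

Finally, notice how much the sentence claims. A percentage can fall because positive cells are lost or because negative cells multiply, but "a lower proportion" is true either way. Likewise, p16 alone does not prove senescence, but you say only "p16-positive". The words "after repeated injury" describe when you looked, without claiming that injury caused the staining, so they do not require an uninjured group.

Yes, you can use the sentence as it stands, with no more bench work. Given the result you describe, I am confident it accurately reports what you measured.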